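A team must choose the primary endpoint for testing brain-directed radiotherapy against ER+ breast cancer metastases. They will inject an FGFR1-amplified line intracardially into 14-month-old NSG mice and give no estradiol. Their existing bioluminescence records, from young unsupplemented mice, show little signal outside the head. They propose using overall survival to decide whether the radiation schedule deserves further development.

1. Will survival reflect brain control?

It may not. Aged hosts can support widespread metastases from cells that need estradiol in young mice. Untreated body disease could therefore hide a real benefit.

2. Would ovariectomy solve this?

Probably not, since both brain and body metastases can progress in old mice without ovaries.

3. What should the team do?

Use brain burden at a fixed time, confirmed histologically. Track body burden separately, with its own humane endpoints. Because evidence covers few lines, run an aged pilot and choose a time before systemic disease forces euthanasia.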